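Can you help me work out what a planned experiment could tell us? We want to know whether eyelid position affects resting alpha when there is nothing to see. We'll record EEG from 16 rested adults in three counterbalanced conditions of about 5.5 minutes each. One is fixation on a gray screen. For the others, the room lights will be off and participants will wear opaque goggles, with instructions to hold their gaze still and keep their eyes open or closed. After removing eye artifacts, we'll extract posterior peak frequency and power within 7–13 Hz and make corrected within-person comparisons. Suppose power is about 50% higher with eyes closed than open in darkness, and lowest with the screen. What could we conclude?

The goggles do more than block light: they also hide whether people follow the eyelid instruction. Someone might open their eyes during the closed block or let them droop during the open one. Either lapse makes the two recordings more alike, so it would reduce a real difference and could not readily create your 50% increase. It would matter more for a null result. Holding an eyelid position for 5.5 minutes is easy for rested adults, and blinks in the raw frontal channels give you a useful check.

The goggles could also leak light or press on the face. A leak would matter because open eyes would then receive visual input that suppresses alpha. However, with opaque goggles and the room lights off, two barriers would have to fail, and you can confirm that nothing is visible after dark adaptation. Strap pressure and warmth are shared by both dark conditions. They would need to disturb posterior electrodes differently according to lid position, which is unlikely if the goggles clear the lashes and stay in place.

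Artifact removal is the other step that treats the conditions unequally, since open eyes blink more. Ocular signals are mainly frontal and slow, though, and cleaning would have to remove about a third of posterior alpha power selectively from the open condition to produce this contrast. That is far more than I would expect from reasonable correction.

If the corrected comparison supports the difference, you could conclude that closing the eyes raises posterior alpha even when there is nothing to see, so loss of visual input is not the whole explanation for the usual effect. The still lower screen value fits additional suppression by visual stimulation and fixation. The design would not separate lid position itself from the attention and arousal changes accompanying voluntary closure, but it would show that eyes open and eyes closed in darkness are different resting states.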